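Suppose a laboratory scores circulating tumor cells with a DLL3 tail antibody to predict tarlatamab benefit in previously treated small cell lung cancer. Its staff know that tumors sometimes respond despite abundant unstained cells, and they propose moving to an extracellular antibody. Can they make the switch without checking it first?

No. Staining requires both the protein and a recognizable tail, whereas tarlatamab binding requires the extracellular site. Unstained cells can therefore reflect either scarce protein or an unreadable tail. When abundant negative cells accompany a response, the better bet is altered tail splicing that spares the drug's site, but a new antibody helps only if that site is present.

Stain split aliquots with both antibodies and control lines. If only the validated extracellular stain is positive, sequence the tail-encoding region and try a drug-matched antibody, revalidating the cutoff. Meanwhile, keep the tail assay, whose low scores usually predict progression, and report "cytoplasmic epitope not detected".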